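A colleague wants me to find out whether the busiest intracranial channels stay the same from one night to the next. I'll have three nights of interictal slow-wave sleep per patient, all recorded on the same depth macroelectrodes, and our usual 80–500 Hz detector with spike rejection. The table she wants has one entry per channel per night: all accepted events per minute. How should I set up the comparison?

Would an event's exact frequency change anything here? It would if I were reporting ripple rates, since around a fifth of pooled detections in this sort of sleep recording peak below 80 Hz when viewed unfiltered. But her table counts everything accepted. Moving an event from a ripple column to a gamma column leaves the sum untouched, whatever produced it. Every rank would be identical, so ordinary pooling is right.

First, I'll choose equal stretches of slow-wave sleep from each night, using one rule for staying clear of seizures. I'll note medication changes, since they could affect how the nights compare.

Second, I'll fix the bipolar montage and keep only channels that are usable on all three nights. Otherwise, a channel could climb the list just because its neighbor dropped out.

Third, I'll run the detector with identical settings, including the usual spike and artifact rejection. I'll look over some detections from the busiest channels to make sure a noisy contact isn't winning.

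Fourth, I'll divide each channel's accepted count by its artifact-free minutes. If a channel had 90 events in 18 usable minutes, its entry would be 5 per minute.

Fifth, I'll rank channels within each patient and night, giving ties their average rank. I'll calculate Spearman correlations for the three pairs of nights. Because she cares about the busiest channels, I'll also list which of the top five recur, with the rates beside them so that she can see when a swap reflects a tiny difference.

I'll head the column "accepted events per minute" and build the rankings from the pooled totals.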